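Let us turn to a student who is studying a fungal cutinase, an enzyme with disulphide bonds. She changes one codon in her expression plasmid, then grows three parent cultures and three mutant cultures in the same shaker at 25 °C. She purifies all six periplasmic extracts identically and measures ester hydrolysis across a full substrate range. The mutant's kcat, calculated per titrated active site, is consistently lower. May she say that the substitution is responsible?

Yes, she may. Think about when we would hesitate. If one gene had been codon-optimised, or one set of cultures grown warmer, an awkwardly folding enzyme could show a severalfold change in apparent kcat for that reason alone, even after active-site affinity purification. But her plasmids differ at a single codon, and her flasks shared a temperature, so neither explanation is available. She should therefore do the ordinary thing, which is to average the three kcat values for each protein, report their ratio with its uncertainty, and credit the substitution with a difference beyond the replicate scatter.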